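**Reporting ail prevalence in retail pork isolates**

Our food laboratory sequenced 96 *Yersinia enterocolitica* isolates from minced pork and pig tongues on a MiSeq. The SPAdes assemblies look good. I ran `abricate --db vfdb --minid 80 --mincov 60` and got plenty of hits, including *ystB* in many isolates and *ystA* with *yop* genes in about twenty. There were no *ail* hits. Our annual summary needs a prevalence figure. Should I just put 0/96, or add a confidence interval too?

**Best answer**

Neither is justified yet. Your isolates with *ystA* and plasmid-borne *yop* genes look like biotypes 2–5, which normally have *ail*. That command can return no *ail* for an entire collection of *Y. enterocolitica* carriers, however well assembled, while picking up their other virulence genes.

Work through the following before giving a number.

1. Find *ail* in the `sequences` file in ABRicate's VFDB folder and see which species supplied it. Another species' allele may be too distant for your identity cutoff.

2. **Run the same command on a known carrier of your own species.** A well-characterised 4/O:3 genome will do. If it shows no *ail*, your zero has no meaning. The screen can detect the gene in *Y. pseudotuberculosis* and still miss yours, so that species cannot stand in.

3. Annotate all 96 assemblies with Bakta and pull out the candidate genes. Annotation can recover the copies this screen drops. Searching with a *Y. enterocolitica ail* reference is another route.

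4. Verify candidates by alignment to that reference, because OmpX and its relatives can be annotated similarly. Include known carriers and non-carriers, and place your cutoffs between them. Just turning down `--minid` risks counting the wrong gene.

5. Tabulate the new calls beside sequence type, *ystA*, *ystB* and plasmid genes. I would expect *ail* in your *ystA* group, including any members that shed the plasmid in culture. The *ystB* group is probably biotype 1A and mostly negative. Some 1A strains do carry *ail*, though, and their clinical role is debated, so don't label negatives harmless.

If the summary is due first, write: "Carriage of *ail* is undetermined, because the screen used can miss it in this species." Later, supply the confirmed count, methods, database version, thresholds and control results.

The evidence covers one database version at these cutoffs, and divergence is only the likely explanation. Step 2 tells you whether your setup has the problem.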